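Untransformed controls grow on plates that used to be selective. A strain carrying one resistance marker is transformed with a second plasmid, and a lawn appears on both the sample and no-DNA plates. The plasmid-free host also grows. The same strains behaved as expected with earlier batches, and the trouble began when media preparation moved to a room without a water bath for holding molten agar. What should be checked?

The likeliest cause is that the antibiotic is going into agar that is too hot. Without a water bath, people tend to add it soon after autoclaving, before the bottle can set. Growth of the plasmid-free host points to failed selection, so check the plates before repeating the transformation.

1. Check the temperature at addition. Cool the agar to 50 to 55 °C, add the antibiotic, mix and pour promptly. An incubator or oven at 55 °C can replace the bath. Ask whether anyone now adds the drug before autoclaving or remelts finished agar. Ampicillin is particularly vulnerable, whereas kanamycin and chloramphenicol tolerate heat fairly well, so their failure would favour the next two causes.

2. Check what was actually added. A room move makes omissions, different bottle volumes and mislabelled stocks more likely. Confirm the drug, the dilution and that plates for double selection received both antibiotics. Swirl thoroughly, since poor mixing in nearly set agar gives patchy selection.

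3. Check the stock and its storage. Aliquots may now be sitting on the bench or being repeatedly thawed. Make a fresh solution if their history is uncertain.

To separate these in one night, pour three small batches: properly cooled agar with fresh antibiotic, properly cooled agar with the current stock, and agar without antibiotic. Streak the plasmid-free host, the single-marker strain and a known resistant control on each, plus a suspect plate and an old good plate if any remain. Test each drug separately if you use two.

If only the suspect plate fails, preparation is responsible. If the current stock also fails in cooled agar, replace it. If the host grows even with fresh drug, recheck the concentration and restreak the host from the freezer.

Discard the affected plates and repeat the transformation, because the lawn is mostly untransformed cells. From now on, test each batch with a sensitive and a resistant strain before use.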